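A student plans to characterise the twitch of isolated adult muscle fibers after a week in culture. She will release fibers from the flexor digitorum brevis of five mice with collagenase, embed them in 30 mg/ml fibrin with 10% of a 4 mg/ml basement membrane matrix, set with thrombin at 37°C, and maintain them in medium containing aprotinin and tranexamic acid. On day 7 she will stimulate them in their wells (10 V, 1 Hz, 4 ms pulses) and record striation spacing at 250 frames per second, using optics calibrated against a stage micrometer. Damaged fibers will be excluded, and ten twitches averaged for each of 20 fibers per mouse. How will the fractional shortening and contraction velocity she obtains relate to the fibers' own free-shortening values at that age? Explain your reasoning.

The obvious reading is that calibrated striation tracking in healthy fibers, detached from their tendons, gives their free-shortening behaviour on day 7.

That requires the load on each fiber to be negligible, however, and these fibers are stimulated while still embedded. Fibrin at 30 mg/ml is roughly ten times as concentrated as a plasma clot, with a stiffness on the order of kilopascals, and aprotinin and tranexamic acid preserve it through the week. A long, thin, adherent fiber must shear this gel along its whole surface using the force from its small cross-section. Shortening by several percent could therefore meet an opposing stress of very roughly ten kilopascals, an appreciable share of a twitch stress of some tens of kilopascals. Loaded muscle shortens more slowly and covers less distance during a brief twitch. Averaging cannot remove a bias that every fiber shares.

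She will therefore measure loaded contractions, and both fractional shortening and velocity should fall below the free-shortening values, by an amount that only comparison with equivalent fibers freed of gel would establish.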